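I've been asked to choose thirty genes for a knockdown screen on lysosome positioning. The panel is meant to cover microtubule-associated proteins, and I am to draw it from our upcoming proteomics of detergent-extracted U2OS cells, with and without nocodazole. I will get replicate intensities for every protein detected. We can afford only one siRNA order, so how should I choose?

The usual approach is to order the thirty most depleted proteins, and it would leave out the motor that pulls lysosomes inward. In U2OS residues, dynein, dynactin, BICD2 and LIS1 increase after nocodazole while tubulin decreases. No later analysis can recover a gene I never ordered, so the selection has to consider both directions.

1. I'll have the drug titrated around 6 µM for one hour alongside DMSO. A few surviving microtubules are expected.

2. We'll extract for five minutes at 4°C in 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA, 30% glycerol and 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol, then dissolve the residue in 8 M urea. This recipe works, though it hasn't been shown to be the best.

3. Before submitting samples, I'll blot equal cell equivalents with a histone for loading, and require tubulin and EML4 or MAP4 to drop. Using dynein as the positive control would make a good preparation look failed, and scaling to it would make steady proteins look depleted.

4. I'll rank by depletion and keep a second list of proteins that increase. Most proteins change little, so a reproducible gain deserves attention, although it doesn't prove association.

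5. I'll image the contenders from both lists, plus any suspected binders that stay level, under both treatments and before and after extraction. This matters most for the order, as it shows which structure holds each protein. I expect DYNC1LI1 at the nuclear envelope after the drug. That move probably underlies the group's gain, but how much other sites add is uncertain, so I'll look across the whole cell.

Proteins that drop and localise to microtubules will qualify directly. I'll reserve places for dynein and its partners, and assign the remaining slots once I have seen the images.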